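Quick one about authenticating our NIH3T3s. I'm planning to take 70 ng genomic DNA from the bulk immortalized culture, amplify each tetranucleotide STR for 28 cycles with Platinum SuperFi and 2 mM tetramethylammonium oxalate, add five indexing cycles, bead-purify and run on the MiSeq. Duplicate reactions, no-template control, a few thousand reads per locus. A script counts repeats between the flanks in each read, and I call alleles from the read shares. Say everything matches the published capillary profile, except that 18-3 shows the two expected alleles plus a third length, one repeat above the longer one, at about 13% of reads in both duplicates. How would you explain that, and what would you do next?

The extra length is one repeat above the allele, and that direction matters. PCR stutter mostly removes a repeat, while gains at tetranucleotide loci usually amount to a percent or two at most. A 13% share is far beyond that, especially with your other loci behaving normally. And 70 ng represents thousands of genomes, so an early copying error or sampling noise wouldn't produce it in both reactions.

The likeliest explanation is a real minor allele, from a subpopulation in which one copy of the longer allele gained a repeat. That is ordinary drift in an aneuploid, long-passaged line, although uncertain copy number means 13% of reads needn't be 13% of cells. An unrelated mouse line should add alleles at several loci.

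I'd report the culture as authenticated NIH3T3 with a minor variant at 18-3. Glance at those reads to confirm a clean extra repeat, record the fraction, and compare your earliest frozen stock. If the share climbs with passage or other new alleles appear, thaw an earlier vial.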